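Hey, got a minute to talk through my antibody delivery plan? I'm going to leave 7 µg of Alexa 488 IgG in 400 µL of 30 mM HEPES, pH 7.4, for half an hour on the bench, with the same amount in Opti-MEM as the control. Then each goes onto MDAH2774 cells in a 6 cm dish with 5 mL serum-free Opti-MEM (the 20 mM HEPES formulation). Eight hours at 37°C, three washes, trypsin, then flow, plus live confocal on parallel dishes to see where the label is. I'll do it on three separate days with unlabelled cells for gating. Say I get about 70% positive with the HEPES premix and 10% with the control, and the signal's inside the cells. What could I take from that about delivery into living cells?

You could conclude that the HEPES premix substantially improves IgG delivery into living cells, with about seven times as many taking up detectable label. I wondered about injury from the extra HEPES, but 400 µL of 30 mM into 5 mL of 20 mM gives only about 20.7 mM, which is essentially what the controls see. Diluting the medium by about 7% is also too mild to make membranes leak antibody. Washing and trypsin reduce surface signal, live confocal confirms that the label is inside without any fixation, and three separate days show reproducibility. The images will also tell you whether it's mostly punctate, suggesting endosomes, or diffuse, suggesting cytosol.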